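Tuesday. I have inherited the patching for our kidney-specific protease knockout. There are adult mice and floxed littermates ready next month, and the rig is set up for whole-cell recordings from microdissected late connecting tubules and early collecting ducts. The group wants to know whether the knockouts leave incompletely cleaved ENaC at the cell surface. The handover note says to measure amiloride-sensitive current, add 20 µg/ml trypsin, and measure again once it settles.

Each trace I get will combine two processes. Trypsin activates channels, giving a peak at around 3–5 minutes followed by a decline, probably from degradation. Meanwhile, current in these segments climbs slowly by itself. If I wait for it to settle, I will miss the peak and give my weakest responders the longest time to drift.

So the clock has to decide. I will cycle 4 µM amiloride off and on every two minutes throughout, taking unblocked minus blocked current as ΔI. My second baseline cycle, at −1 minute, is the reference. Trypsin enters both solutions at zero, and I calculate R = ΔI(+3)/ΔI(−1).

I also need separate mock-exchanged cells for each genotype and segment. Their mean R comes off each matching treated cell's R. All trypsin-free baths get 2 µg/ml soybean trypsin inhibitor against contamination.

The timing rests on one lab's experience, so I will check washout and peak time in pilots before fixing it. Afterward, I will overlay treated and mock traces past five minutes and report picoamperes alongside the ratios.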